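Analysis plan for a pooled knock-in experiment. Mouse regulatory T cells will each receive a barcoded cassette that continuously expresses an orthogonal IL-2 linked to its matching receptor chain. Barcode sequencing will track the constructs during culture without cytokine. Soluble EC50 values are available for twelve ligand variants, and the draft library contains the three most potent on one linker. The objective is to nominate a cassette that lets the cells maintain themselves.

We will widen the library to include weak variants, each crossed with several linkers. Tethering can reverse soluble rankings, leaving potent ligands near the starved baseline, so the draft could exclude every useful cassette. Each ligand-linker pair will be scored as its barcode fraction on withdrawal day five divided by that on day one, relative to a receptor-only control. EC50 will not filter candidates. Leaders will be retested separately for survival, Bcl-2, division and activation of neighbors. Evidence for reversal is limited, so measured persistence will decide, whichever affinity it favors.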